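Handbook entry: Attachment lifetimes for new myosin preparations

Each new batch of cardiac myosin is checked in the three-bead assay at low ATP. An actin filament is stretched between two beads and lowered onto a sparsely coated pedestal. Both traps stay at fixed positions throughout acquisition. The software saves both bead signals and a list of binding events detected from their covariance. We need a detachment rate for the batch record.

Use the events as detected, without merging.

1. Confirm the acquisition mode. Under isometric feedback, covariance can jump while myosin remains bound, so gaps are closed when they last under two covariance windows and motor-bead force never regains baseline. Our traps are stationary, so that correction does not apply.
2. Remove events shorter than twice the window, because they cannot be detected reliably.
3. Fit the remaining lifetimes with that cutoff included, because ignoring the missing short events underestimates the rate. For one exponential, k = 1/(mean lifetime − cutoff).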